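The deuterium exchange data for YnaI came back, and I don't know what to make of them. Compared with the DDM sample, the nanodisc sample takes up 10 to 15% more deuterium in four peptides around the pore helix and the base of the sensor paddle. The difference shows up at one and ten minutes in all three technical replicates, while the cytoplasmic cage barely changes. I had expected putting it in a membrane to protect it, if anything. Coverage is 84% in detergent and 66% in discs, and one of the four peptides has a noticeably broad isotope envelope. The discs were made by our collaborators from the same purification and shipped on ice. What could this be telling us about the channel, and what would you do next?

My best bet is that the discs contain a subpopulation with looser pore and paddle packing, possibly from reconstitution or shipping. A real lipid effect is also plausible, since DDM can restrain a channel and lipids occupy pockets near those regions. The unchanged cage argues against global unfolding, but these data don't establish opening.

I'd work in this order:

1. Inspect the broad envelope across times and charge states. Two populations in fixed proportions suggest mixed material, while the heavier one growing at the other's expense suggests slow cooperative opening (EX1). Exclude scaffold peptide overlap with empty discs, and carryover with blank injections.

2. Check the remaining discs by SEC and negative stain, and ask which scaffold, lipids, ratio and assembly temperature were used. Tight or underlipidated discs can distort the paddles, and call for a larger scaffold or more lipid if you want the resting state. DSPC assembled far below its 55 °C melting point can favor expanded MscL, possibly because too few lipids stretch across the disc and create tension. YnaI may differ, but partial expansion would fit your pattern.

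3. Run fully deuterated controls in both formats, with identical quench and lipid removal. Compare only shared peptides, since protected regions may lie in your missing coverage.

4. Repeat with an independent, freshly sized reconstitution and an equally aged DDM sample, adding 10 second and one hour points. If they used a high-melting lipid, keep that recipe and see whether DOPC in the same scaffold removes the extra uptake.

If the difference persists in homogeneous discs, it probably reflects real dynamics. Then vary the lipids or test a gating mutant to see whether the same peptides track channel state.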